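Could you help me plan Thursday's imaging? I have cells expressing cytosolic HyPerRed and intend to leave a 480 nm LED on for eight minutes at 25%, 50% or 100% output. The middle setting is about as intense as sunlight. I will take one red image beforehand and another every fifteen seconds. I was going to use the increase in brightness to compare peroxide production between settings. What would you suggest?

Run cells expressing the peroxide-insensitive C199S variant at all three outputs, with identical imaging, and use them as your denominator. You may have no increase in brightness to measure. Your LED will bleach HyPerRed, and that continuing loss can outrun the roughly twofold maximum gain from oxidation. Expect little movement for about two minutes, followed by a slide that is fastest at 100%, even with peroxide rising. That timing has little evidence behind it, so check it in a pilot.

Express each cell's median fluorescence as a fraction of its pre-LED value. For each output and frame, calculate R = sensor fraction/mean C199S fraction. Peroxide makes the sensor fade less, pushing R above 1. Avoid fitting a bleaching curve to the sensor itself, as that swallows signal.

Plot mean R with error bars beside both uncorrected traces. Test the uncorrected per-cell fractions between probes, using Mann–Whitney if they are skewed. Finally, verify under minimal light that only the sensor responds to added peroxide. Your comparison will be relative and will assume matching bleaching rates.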